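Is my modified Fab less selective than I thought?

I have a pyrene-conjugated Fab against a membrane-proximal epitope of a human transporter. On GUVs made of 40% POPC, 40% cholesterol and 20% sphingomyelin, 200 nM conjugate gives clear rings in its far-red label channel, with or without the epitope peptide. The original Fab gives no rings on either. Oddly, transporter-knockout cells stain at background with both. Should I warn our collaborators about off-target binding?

Your vesicles are probably overstating the risk. Aromatic groups can stick to naked bilayers, and cholesterol encourages this, probably because its small headgroup exposes hydrophobic patches. Your knockout cells wear a glycocalyx, which is the likely reason they stay clean.

Imitate that layer with DSPE-PEG2000. Make peptide-free batches at 0, 1, 2, 3, 4 and 5 mol%, keeping the remaining lipids at 2:2:1. Add your 200 nM conjugate for 15 minutes, then measure the equatorial ring-to-background ratio on 20 or more vesicles each. Use the first level at which it reads like the original Fab, near 1. That will probably be 2–3 mol%, though the evidence behind that range is narrow.

With that recipe, test both Fabs against no peptide, the epitope at 1:250 peptide to lipid, and a version with key residues changed to alanine. Rings should appear only with the real epitope, mirroring your positive and knockout cells.

Also include PEGylated POPC vesicles carrying epitope. An unmodified Fab can bind those yet fail in cholesterol-rich membranes, so its missing rings needn't mean failed reconstitution.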